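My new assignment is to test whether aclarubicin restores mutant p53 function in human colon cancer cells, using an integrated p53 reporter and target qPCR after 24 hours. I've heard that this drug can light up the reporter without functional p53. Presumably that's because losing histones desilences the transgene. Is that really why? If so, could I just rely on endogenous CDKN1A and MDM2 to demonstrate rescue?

Aclarubicin does activate integrated reporters without functional p53, including in mutant cancer cells. The effect tracks the strength of histone eviction, and DNA breaks alone don't produce it. But I've treated a hypothesis as the answer. Nucleosome loss could directly start transcription at promoters with paused polymerase, native genes included. My desilencing idea is also a candidate, with some other stress-activated factor perhaps driving the native genes. Neither would make qPCR safe. CBL0137 induces those targets largely without p53, and I should allow for aclarubicin doing likewise.

Since labs don't all see the same thing, I'll check in our cells.

First, I'll knock out mutant TP53 in the reporter line, verify several clones and pool them. Real rescue has to require the mutant protein. I'll also set up a wild-type colon reporter line with its own matched knockout, to show what a true p53 response looks like.

Next, all four populations get 24 hours of vehicle, a closely spaced aclarubicin series, Zeocin at a starting dose of 500 μg/ml as the p53-dependent control, or 1 μM CBL0137 as the histone-evicting control. Zeocin should raise the readouts only in the wild-type cells.

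Then I'll measure the reporter, assay background, CDKN1A and MDM2. For each genotype I'll calculate both treated minus vehicle and treated over vehicle. Removing wild-type p53 can drop basal reporter activity more than 500-fold, so similar ratios can conceal very different outputs. A stronger p53 band on a blot wouldn't replace any of this.

Finally, I'll judge each readout separately. If it rises clearly above vehicle and background after the mutant gene is gone, I'll report a p53-independent component. I'll pursue aclarubicin as a rescue compound only if it gives a response in the mutant cells that is lost when I delete the mutant p53.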